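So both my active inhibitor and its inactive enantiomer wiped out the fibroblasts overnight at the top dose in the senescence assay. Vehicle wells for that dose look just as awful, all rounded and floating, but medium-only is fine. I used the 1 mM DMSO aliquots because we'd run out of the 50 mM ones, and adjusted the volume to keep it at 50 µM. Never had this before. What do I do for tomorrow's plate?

The DMSO almost certainly killed them. Reaching 50 µM from a 1 mM stock gives 5% DMSO, versus 0.1% from your usual stock, which explains why the vehicle wells died too.

For tomorrow:

1. If you have powder, remake both compounds at 50 mM. Dilute 1:1,000 into warm medium, mix well, then add that to the cells. If powder is short, make a smaller volume.
2. If you only have 1 mM stocks, cap the series at 1 µM for your usual 0.1% DMSO. You can reach 5 µM at 0.5%, which fibroblasts generally tolerate overnight, though longer exposure may affect senescence readouts.
3. If 50 µM is essential and there's no powder, borrow concentrated stock or postpone that dose. An intermediate dilution in medium won't help, because the final DMSO will still be 5%.

Whichever you choose, match DMSO across all doses and vehicle wells, and keep the medium-only control. Use fresh cells, and if your senescent cultures took weeks to prepare, save them until you can run the full range.

Treat the lower doses on the failed plate cautiously too if they came from the same aliquots, since even 10 µM would have contained 1% DMSO.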